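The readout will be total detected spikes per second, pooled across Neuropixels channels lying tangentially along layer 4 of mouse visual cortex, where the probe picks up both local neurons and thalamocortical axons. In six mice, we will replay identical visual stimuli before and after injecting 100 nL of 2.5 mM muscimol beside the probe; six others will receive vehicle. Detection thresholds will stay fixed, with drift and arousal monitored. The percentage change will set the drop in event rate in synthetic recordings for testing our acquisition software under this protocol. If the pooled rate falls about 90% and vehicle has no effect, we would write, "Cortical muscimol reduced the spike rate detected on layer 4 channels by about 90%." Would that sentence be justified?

The proposed sentence concerns spikes detected on a set of channels, so the issue is whether anything could make that count misleading or its fall attributable to something other than the drug.

The mixed signal deserves attention first. Muscimol suppresses local neurons through GABA-A receptors, whereas thalamocortical axons carry spikes initiated in the thalamus and can keep firing. The residual 10% could therefore contain axonal spikes, surviving cortical spikes and noise crossings. That would undermine a claim that layer 4 neurons were silenced by 90%, but the sentence makes no such claim, and the software will face the same pooled stream.

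Muscimol may also do more than silence nearby cells. At this concentration it could affect transmitter release from thalamic terminals, and as it spreads to layer 6 it could alter feedback to the thalamus and hence the incoming axonal rate. These would all be consequences of injecting muscimol into cortex. The wording assigns no mechanism, and the simulation needs the net effect of this protocol, so they belong in the number.

The injection itself could compress tissue or move units away from the contacts. However, the vehicle group shares the volume, the elapsed time and the repeated stimulation, and drift is monitored. A null vehicle result would exclude these as explanations for so large a fall. Identical stimuli and arousal monitoring address changes in visual drive and state.

Detection is the remaining concern. Silencing reduces background activity, which would lower an adaptive threshold and admit smaller events, but the thresholds here are fixed. Fewer overlapping spikes could slightly change detection efficiency, yet detected events are precisely what is being reported and simulated.

None of these considerations separates the measurement from the claim or its intended use. If the pooled rate falls by about 90% across the treated mice and vehicle has no effect, the sentence is justified as written, and the study should proceed as planned.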